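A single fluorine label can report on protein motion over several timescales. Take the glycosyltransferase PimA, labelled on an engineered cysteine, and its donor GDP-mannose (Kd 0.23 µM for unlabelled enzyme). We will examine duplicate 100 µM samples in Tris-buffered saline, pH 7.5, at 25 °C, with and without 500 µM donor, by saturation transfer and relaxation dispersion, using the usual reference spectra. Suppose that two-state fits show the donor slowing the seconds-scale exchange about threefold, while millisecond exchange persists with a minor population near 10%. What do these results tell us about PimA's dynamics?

The obvious reading is that PimA moves on two timescales, and that the donor slows the slower process while leaving a faster fluctuation in place.

That reading could fail if enough enzyme remained unoccupied, because binding and release can themselves produce exchange signals. The 10% minor state might then simply be free protein. Here, however, 500 µM donor and 100 µM enzyme leave about 400 µM donor free, so the unoccupied fraction is roughly 0.23/400, or 0.06%. Even if labelling weakened binding tenfold, it would be only about 0.6%. Reaching 10% would require a Kd near 45 µM, about 200 times the unlabelled value. Moreover, the millisecond process is also present without donor, where there is no binding to observe.

The original interpretation therefore holds. GDP-mannose slows the seconds-scale interconversion about threefold, consistent with a higher effective barrier to a substantial rearrangement. The donor-bound enzyme nevertheless remains mobile near the label, exchanging within milliseconds with a state that lies roughly 5.4 kJ/mol above the major one.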